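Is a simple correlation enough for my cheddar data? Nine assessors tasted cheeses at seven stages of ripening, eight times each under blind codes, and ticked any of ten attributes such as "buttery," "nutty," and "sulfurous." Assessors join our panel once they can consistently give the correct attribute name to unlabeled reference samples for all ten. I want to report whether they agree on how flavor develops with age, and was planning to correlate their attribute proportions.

Yes, go ahead. Comparing attributes directly becomes misleading when tasters have personal vocabularies, so that one records a change as "nutty" and another records it as "toasted." In that case you would calculate distances between cheeses within each taster and correlate those. Your assessors qualified by giving the same names to the same references, so each column already has a common meaning.

Make a seven-by-ten table of selection proportions for each assessor. Subtract each column's mean across ages, which stops attributes that are simply always popular from driving the result. Flatten the tables, calculate Pearson's r for all 36 assessor pairs, and report the mean. Get its confidence interval by jackknifing assessors, since each appears in several pairs.

Plot each attribute against age too, with one line per assessor. If someone stands apart, correlate random halves of their tastings to see whether they are just noisy. A repeatable difference in when "sulfurous" appears is a disagreement worth reporting.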